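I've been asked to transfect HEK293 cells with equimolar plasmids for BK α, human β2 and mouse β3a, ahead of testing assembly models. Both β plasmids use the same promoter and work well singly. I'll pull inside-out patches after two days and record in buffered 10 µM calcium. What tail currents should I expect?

The usual worry would be calcium varying between cells, but excised patches see only my buffer. More interesting is that two components will now need one partner. Where places are limited, the better competitor takes more than its proportion. When DNA breaks are labelled enzymatically, natural nucleotides probably outrun fluorescent ones, leaving some ends dark although dye is present.

β3a could be my missing dye. In oocytes, for unknown reasons, an equal mix resembles β2 alone, with almost no tail, even though β3a inactivates two to three times faster. I suspect small tails here too, which I might misread as failed β3a expression.

To find out, I'll fix β2 and α and add β3a in 4-, 8-, 12- and 24-fold excess, balancing DNA with empty vector. Slow tails should grow if β3a is being outcompeted. Before judging any assembly model, I'll fit one factor converting plasmid ratios to effective ratios across these cells' whole series.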